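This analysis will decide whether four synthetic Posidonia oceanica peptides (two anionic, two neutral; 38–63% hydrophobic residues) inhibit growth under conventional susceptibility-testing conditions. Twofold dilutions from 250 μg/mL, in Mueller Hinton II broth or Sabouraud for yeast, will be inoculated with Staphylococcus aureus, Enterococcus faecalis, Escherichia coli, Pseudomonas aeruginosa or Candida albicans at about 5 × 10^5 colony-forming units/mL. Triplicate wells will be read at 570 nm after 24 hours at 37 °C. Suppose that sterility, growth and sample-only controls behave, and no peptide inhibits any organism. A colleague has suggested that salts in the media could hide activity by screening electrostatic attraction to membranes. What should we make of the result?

Salt screening matters for cationic peptides, which rely on attraction to negatively charged microbial surfaces. Broth at roughly 0.1–0.15 M ionic strength shortens that attraction's reach to about a nanometre. Your neutral peptides, however, have little net attraction to lose, and the anionic ones should be repelled, so screening would, if anything, help them approach. Divalent cations do stabilise Gram-negative outer membranes, but that is part of the conventional conditions you set out to test.

I also considered whether the peptide could run out. Assuming masses of 1–2 kDa, your top concentration is roughly 125–250 µM, or 10^17 molecules per mL. That gives about 2 × 10^11 per inoculated cell, against roughly 10^7 to coat a bacterium and perhaps a hundred times more for yeast. Binding to cells cannot exhaust it. Adsorption or precipitation would have to remove over 90% to hide a peptide active at 10 µM, which is unlikely with clear sample-only wells.

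The Candida inoculum is a few hundred times the CLSI level, and Sabouraud is not the reference medium. This could conceal marginal antifungal activity, although peptide remains in large excess, so state those conditions explicitly.

I would accept the result as a real negative and report MICs above 250 µg/mL for all four peptides against all five organisms under the conditions used. Salt screening is a poor explanation, and a low-salt assay would answer a different question without overturning this one.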